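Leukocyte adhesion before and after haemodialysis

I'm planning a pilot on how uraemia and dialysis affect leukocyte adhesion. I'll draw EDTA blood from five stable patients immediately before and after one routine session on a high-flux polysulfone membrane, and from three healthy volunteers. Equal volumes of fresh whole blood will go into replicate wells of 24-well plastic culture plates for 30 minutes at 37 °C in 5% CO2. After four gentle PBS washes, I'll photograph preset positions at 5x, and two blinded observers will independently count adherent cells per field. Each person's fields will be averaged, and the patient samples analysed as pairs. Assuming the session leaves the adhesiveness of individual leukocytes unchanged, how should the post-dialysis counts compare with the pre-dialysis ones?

Let's write the count per field as the number of leukocytes reaching the plastic multiplied by the fraction that stays through washing. We have assumed that adhesiveness is unchanged, so the first question is whether equal blood volumes deliver different numbers of cells.

Dialysis can move that number in two ways. Leukocytes are temporarily sequestered in the lungs, mainly in the first 15 to 30 minutes, but this is mild with polysulfone and has largely resolved by the end of a session. Ultrafiltration also concentrates the blood. Removing two or three litres typically reduces blood volume by only roughly 5 to 15%, because fluid refills from the tissues. To produce a striking change, such as a halving or doubling of adherent cells, we would need a similarly large change in leukocyte concentration or composition. That is unlikely in stable patients, and pairing removes their much larger baseline differences. A shift of around 10% would be hard to distinguish from the variation introduced by four washes.

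Next we should consider the EDTA. It removes the calcium and magnesium that integrins need, so we will probably see fairly sparse attachment, much of it independent of integrins. This applies to both samples, since the tube's EDTA comfortably exceeds any calcium change during dialysis, and it gives us no reason to expect a difference between them. It does limit what the pilot can say about physiological adhesion, for which heparinised blood would be more suitable.

So we expect post-dialysis counts to be about the same as pre-dialysis counts, perhaps slightly higher from haemoconcentration. A blood count with differential on each tube would let us correct for that small effect. Similar counts fit the assumption, although in EDTA they would not by themselves prove that integrin-dependent adhesion was unchanged.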